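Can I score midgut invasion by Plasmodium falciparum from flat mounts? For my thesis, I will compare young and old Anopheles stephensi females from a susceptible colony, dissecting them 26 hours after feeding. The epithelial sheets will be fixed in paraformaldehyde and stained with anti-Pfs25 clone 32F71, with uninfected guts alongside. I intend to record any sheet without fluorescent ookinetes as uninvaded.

Don't record them that way yet. This antibody misses ookinetes in paraformaldehyde-fixed sheets, so heavily infected guts look as blank as uninfected ones. The evidence is thin and the cause unknown, so test your exact protocol on known susceptible, infected mosquitoes at 24–32 hours, keeping some for day 10 oocyst counts. Blank sheets with many oocysts mean failed detection. If both are blank, repeat the feed. Until your stain shows ookinetes within the epithelium while uninfected guts stay blank, count invasion in Giemsa-stained serial sections of whole guts.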